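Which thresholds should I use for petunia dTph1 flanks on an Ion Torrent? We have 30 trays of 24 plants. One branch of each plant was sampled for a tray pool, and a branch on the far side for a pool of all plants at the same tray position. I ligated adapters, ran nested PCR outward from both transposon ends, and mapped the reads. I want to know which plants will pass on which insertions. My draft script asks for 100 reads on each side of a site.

Call an insertion when either end exceeds background in exactly one tray pool and one position pool, and drop the 100-read rule.

Your PCR amplifies each junction with its own efficiency, whichever sequencer reads it. Over dozens of cycles, one side of a real insertion can become abundant while the other disappears. The same junction performs similarly in both pools, though, so a weak signal should turn up twice. Because you sampled separate branches, a somatic event should usually turn up only once.

Check reads for transposon bases beyond the primer, bring both orientations to one coordinate using your element's duplication length, and add them together. Scale each count by the mean pool total over that pool's total. Set a low floor from stray counts in unrelated pools, and tolerate unequal tray and position counts.

Tray and position counts should correlate overall. Be wary where two pools full of unmatched sites intersect. I can't predict your share of one-ended sites, so measure it among the paired calls, and test some of those and some weak calls in seedlings.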